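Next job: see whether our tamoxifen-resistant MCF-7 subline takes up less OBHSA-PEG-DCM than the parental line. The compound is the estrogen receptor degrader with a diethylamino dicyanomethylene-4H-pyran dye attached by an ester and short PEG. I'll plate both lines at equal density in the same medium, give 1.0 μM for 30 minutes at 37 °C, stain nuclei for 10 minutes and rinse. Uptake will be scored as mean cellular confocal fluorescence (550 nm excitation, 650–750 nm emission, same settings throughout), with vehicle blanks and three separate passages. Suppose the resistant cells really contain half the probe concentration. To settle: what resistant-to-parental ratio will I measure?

At fixed settings, blank-subtracted fluorescence is proportional to probe concentration, provided the dye is equally bright in both lines and the detector is not saturated. A 1.0 μM loading dose is modest, so substantial self-quenching is unlikely.

Could ions, amino acids or reactive oxygen species alter the brightness? Resistant cells may well differ in redox state, but to distort the ratio, something would have to act strongly on the dye and also differ substantially between the lines. This dye is a push-pull fluorophore with no metal-chelating site or dedicated oxidant-sensitive trigger. Its aromatic diethylamino group stays essentially unprotonated at cytoplasmic pH. Collisional quenching is inefficient at cellular concentrations of most solutes over a lifetime of a few nanoseconds or less, and oxidant levels in unstressed cells should be far too low to destroy much dye in about 40 minutes. The dye does respond to polarity and viscosity, but two MCF-7 lines in the same medium should offer broadly similar surroundings. Local chemistry is therefore unlikely to erase or exaggerate a twofold difference appreciably.

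Any ester cleavage leaves the chromophore intact, and both lines get the same staining time and rinse. I'll subtract each line's own vehicle blank, since autofluorescence would otherwise pull the ratio towards one, and calculate a ratio for each passage.

The measured resistant-to-parental ratio should be about 0.5, with ordinary scatter among the three passages.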